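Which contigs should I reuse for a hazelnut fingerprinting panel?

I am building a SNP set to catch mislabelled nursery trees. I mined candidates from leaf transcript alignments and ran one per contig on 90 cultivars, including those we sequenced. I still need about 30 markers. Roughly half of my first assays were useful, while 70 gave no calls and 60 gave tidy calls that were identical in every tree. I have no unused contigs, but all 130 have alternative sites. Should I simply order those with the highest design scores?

Start with the 70 that gave no calls, and use design scores to choose within that group. A score estimates whether an assay will work, but it cannot tell you whether the predicted variant exists.

Your identical calls show that the alignment promised variation that the trees did not display. Whatever caused this, perhaps sequencing errors in a couple of reads, may also lie behind the alternative sites. An assay with no calls more likely had an intron or another variant under an oligo, and moving elsewhere usually escapes that.

Choose sites clear of the old oligos, preferably with at least three reads carrying the minor allele. Expect about your original yield, so 70 redesigns should give around 35 markers. From the invariant group, expect only about one marker for every three assays, and use it to cover any shortfall.

These proportions are not well established and may differ in hazelnut, since dense polymorphism or short exons can make failures recur. Tally working and polymorphic assays for each group you order, and adjust your priorities accordingly.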